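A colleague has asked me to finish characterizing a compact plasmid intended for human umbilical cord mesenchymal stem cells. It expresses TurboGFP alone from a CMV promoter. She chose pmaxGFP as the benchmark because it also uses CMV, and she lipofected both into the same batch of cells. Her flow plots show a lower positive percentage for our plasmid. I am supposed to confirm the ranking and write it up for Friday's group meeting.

Writing "our plasmid transfects less efficiently" would mistake visibility for delivery and might reject a perfectly good vector. Sharing CMV doesn't make this a fair contest. The kit's aggregating GFP tends to give more signal than its nonaggregating cousin TurboGFP, even from the same backbone, and more signal carries more cells past the autofluorescence cutoff. Repeating her experiment would simply repeat that advantage.

On Friday I'll propose one piece of cloning, which is to replace the reporter in pmaxGFP with our exact TurboGFP insert, including the bases around the start codon. Both messages will be monocistronic, so position is already matched. Everything else depends on having this construct.

I'll label our plasmid A, the replacement construct B, and the untouched benchmark C. Their lengths differ, so I'll dose by moles. All three go into the cord cells side by side, with a fourth sample receiving a nonfluorescent plasmid for gating. I want independent runs on several days, with comparisons made inside each run, since ordinary changes in cells and reagent can double or halve the readout.

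From both the percentages and the intensities, I'll work out A/B, which isolates the vector, and B/C, which isolates the reporter. Her comparison was A/C = (A/B) × (B/C), and it cannot tell me which factor is low.

Should A keep pace with B while both lag C, I'll attribute the gap to the insert. Should A lag B, I'll start with the promoter region and intron, since two CMV cassettes can still differ there.

Meanwhile, I can inspect her histograms. A green shoulder blending into the negatives would mean that small brightness changes alter the count. To say anything about uptake, I would isolate nuclei and quantify plasmid by qPCR.

I can't rescue the old plots with a borrowed correction. This effect has had little testing and its mechanism is unproven, so the ranking waits for B.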